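Correlating two labels in super-resolution microscopy is meant to show whether proteins occupy the same places. A scarce protein, however, appears as faint, scattered dots, whose noise probably drags the correlation towards zero. A score intended to describe a relationship can thus also reflect how much was detected.

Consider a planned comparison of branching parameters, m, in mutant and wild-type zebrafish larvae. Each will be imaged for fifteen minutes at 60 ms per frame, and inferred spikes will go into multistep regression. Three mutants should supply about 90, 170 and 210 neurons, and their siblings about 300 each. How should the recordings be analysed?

The amount detected is unequal here too, and a score sensitive to it will set the poorly sampled group apart. Neuron count corresponds to protein abundance, and m to correlation: mutants could falsely appear further from criticality.

The mechanism differs. Summing a fixed subset of neurons within slow frames makes this estimator read low, severely so below about 100 cells in one model.

Refit random subsets of increasing size for every larva, and locate the plateau blind to genotype. If it begins at 150, average many 150-neuron draws per animal, and report the 90-neuron mutant as excluded. Cutting everyone to 90 is a poor substitute, because the bias also depends on true m. Use that lower count only to check that the difference persists.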